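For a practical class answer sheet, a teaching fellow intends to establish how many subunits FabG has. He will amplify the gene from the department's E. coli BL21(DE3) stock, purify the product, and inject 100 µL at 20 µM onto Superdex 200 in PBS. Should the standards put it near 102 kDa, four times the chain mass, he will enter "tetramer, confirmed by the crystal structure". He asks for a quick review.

That entry would be wrong. Unreduced DE3 FabG elutes like a tetramer, but most of it is hexamer, about 153 kDa, dependent on a disulfide requiring Cys167.

He should confirm that residue in his clone and compare 10 µg on SDS-PAGE with and without β-mercaptoethanol, watching for an upper band to disappear. He should then obtain masses by mass photometry near 100 nM and native mass spectrometry at several concentrations between 0.15 and 40 µM, with and without DTT. The sheet should give those species and call the column's value an apparent mass.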